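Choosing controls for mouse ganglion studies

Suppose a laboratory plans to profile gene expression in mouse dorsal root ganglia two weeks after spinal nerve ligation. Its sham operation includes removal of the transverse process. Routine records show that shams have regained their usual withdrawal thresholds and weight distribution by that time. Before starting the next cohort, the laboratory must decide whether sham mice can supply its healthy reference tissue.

Those records cannot settle the matter. A threshold tells us when an animal begins to respond, but says nothing about how strongly it reacts to painful forces. Rats can have normal thresholds and weight bearing two weeks after this sham operation while the operated-side paw remains hyperalgesic. The evidence is narrow, comes from young males and varies between laboratories, so check your mice directly.

1. Include age-matched naive animals. Test both hind paws in every group before surgery and at the endpoint.
2. Apply ascending plantar filaments five times each, at least five seconds apart. Above all, continue well past withdrawal threshold. The rat range is about 0.008 to 100 g and needs a lower ceiling for mice. Note forces that passively lift the paw.
3. Score no response as 0, slight contraction without movement as 1, withdrawal as 2, moving the body away as 3, and licking or biting as 4. Average by filament.
4. Interpolate linearly to find the threshold, where the mean reaches 1.2.
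5. Calculate the area under max(mean score − 1.2, 0) against force, from that paw's preoperative threshold to the strongest filament. Use identical limits and force scales in both sessions.
6. Subtract preoperative area from endpoint area and set negatives to zero. This inflates even naive means, so examine signed differences too.
7. Compare operated-side scores across naive, sham and ligated groups with Kruskal-Wallis and Dunn's tests. Ligated animals should score high, and opposite paws should show no excess. Report thresholds and weight bearing separately.

Declare recovery only when the confidence interval for sham minus naive excludes a meaningful excess, judged from naive test-retest variability. A small cohort can easily miss a real difference. If hyperalgesia persists, treat shams as surgical controls or consider a four-week endpoint. Collect naive ganglia regardless. This procedure does not assess spontaneous or wound-site pain.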